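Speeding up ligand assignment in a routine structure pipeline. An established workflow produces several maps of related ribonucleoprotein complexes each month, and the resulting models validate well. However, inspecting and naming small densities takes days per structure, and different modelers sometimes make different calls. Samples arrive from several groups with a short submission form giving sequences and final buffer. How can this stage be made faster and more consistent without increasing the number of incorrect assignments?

I would automate the first pass against a short, sample-specific candidate list and reserve human judgment for ambiguous sites. Start with the submission form, because many ligands come from the cells, assembly or purification and never appear in the final buffer.

1. Ask for the expression host, media, antibiotics, inhibitors, all assembly and purification buffers, crosslinkers and grid additives. Record each reagent's highest concentration, since some may persist through pelleting and dilution, and any binding sites left empty by design.
2. Build a shared library with vetted restraints, covering those compounds plus common passengers such as magnesium, potassium, polyamines and nucleotides.
3. Superpose related structures and transfer well-supported assignments as proposals, requiring each to fit the new map.
4. Find remaining peaks in Servalcat difference maps, then rank candidates by fit, half-map agreement and chemistry. For example, magnesium has six oxygen ligands near 2.1 Å, while potassium contacts are near 2.8 Å. For isolated, nucleotide-sized density in an emptied RNA site, try any added nucleotide first. A good fit suggests a preparation artifact, though this stays tentative without a sample omitting it.
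5. Agree on resolution-dependent rules for accepting, reviewing or leaving a site unassigned. Limit routine inspection to about five minutes per site.
6. Require a second modeler for novel or mechanistically important ligands, with mass spectrometry when the conclusion depends on identity.

Before switching, run this blind on five to ten structures with independently supported ligands, including similarly shaped decoys. Track time, disagreement and false assignments, since global validation barely notices a wrong ligand. Also ask each group to freeze a spare aliquot and matching buffer, so that surprises can be tested later.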